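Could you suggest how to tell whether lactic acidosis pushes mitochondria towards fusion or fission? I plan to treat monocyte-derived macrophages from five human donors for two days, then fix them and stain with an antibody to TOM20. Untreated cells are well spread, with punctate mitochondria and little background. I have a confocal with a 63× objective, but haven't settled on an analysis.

Most people would worry about dye loss from depolarised mitochondria, but your antibody doesn't depend on membrane potential. My concern is that you would be inferring a process from an outline, and unrelated processes can draw the same one. In bacterial cultures burst by viruses, mutants that cannot build biofilm still form clumps, which image analysis happily counts as biofilm.

Your impostor would be a dividing mitochondrion. The customary index, form factor, is 1 for a circle, so your puncta can hardly score lower. Two equal daughters that still touch score 2, and a confocal may not resolve the neck between them. You could report fusion in cells whose mitochondria were breaking up.

The evidence is limited, but under lactic acidosis these cells can show higher form factor with smaller mitochondria, probably because of budding. So let size decide the direction. Fix parallel cultures for transmission electron microscopy at the same time point, and record the greatest edge-to-edge distance of 100–150 mitochondria per condition. Compare whole distributions as well as donor means. Read a raised form factor as elongation only if profiles lengthen and tubules are continuous, and as consistent with fragmentation if profiles shrink.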